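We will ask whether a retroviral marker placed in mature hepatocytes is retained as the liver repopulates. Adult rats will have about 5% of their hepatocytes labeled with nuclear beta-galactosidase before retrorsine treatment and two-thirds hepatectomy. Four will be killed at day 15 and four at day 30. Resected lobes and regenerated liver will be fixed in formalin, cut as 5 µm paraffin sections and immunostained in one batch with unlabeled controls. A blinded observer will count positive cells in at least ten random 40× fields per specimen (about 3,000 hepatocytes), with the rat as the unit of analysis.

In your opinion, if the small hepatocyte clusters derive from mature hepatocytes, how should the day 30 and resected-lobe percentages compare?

Let's start with 100 hepatocytes, five of them labeled. Retrorsine arrests most, and the few that escape rebuild the liver. If escape is independent of labeling, 5% of founders carry the marker. Because it is integrated, even five to ten doublings won't dilute it, and labeled and unlabeled clones expand alike.

Could growing, merging clusters distort our count? Merging would spoil a count of clusters, but we are counting cells in random fields, so it adds no bias. It does cost precision. Three thousand independent cells would give a standard error of about 0.4 percentage points. If cluster profiles hold roughly 50 to 100 cells, we effectively sample only 30 to 60 clones, giving about 3 to 4 points per rat, or under 2 across four rats. That obscures small shifts, but spreading additional fields across lobes lets us distinguish retention from near-total loss.

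We might also lose signal through silencing, but expression that has already persisted through retrorsine treatment would need to fail in a large share of clones to mimic replacement by unlabeled cells. That seems unlikely.

So we expect day 30 to roughly match the resected lobes, at about 5%, with patchier staining and more scatter between rats. An unlabeled progenitor source would instead lower the percentage as repopulation proceeds.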